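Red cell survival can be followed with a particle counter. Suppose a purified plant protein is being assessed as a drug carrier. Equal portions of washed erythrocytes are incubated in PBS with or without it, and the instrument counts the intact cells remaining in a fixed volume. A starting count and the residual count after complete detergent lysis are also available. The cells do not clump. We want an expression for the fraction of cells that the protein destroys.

Begin with the two ways a cell can disappear. Background lysis removes a fraction b, and the test protein destroys a fraction h of the remainder. With N starting cells and a residual count R after full lysis, the instrument reports

C = R + N(1 − b)(1 − h).

The crucial point is that b need not be equal across tubes. Washed cells can lyse appreciably in PBS alone, and dissolved protein can preserve them. Write b₀ for the background without protein and b₁ for the background with it. Then

C_PBS − R = N(1 − b₀),

C_test − R = N(1 − b₁)(1 − h).

Taking PBS as the reference gives an apparent loss of

1 − (1 − h)(1 − b₁)/(1 − b₀).

This understates h whenever b₀ exceeds b₁. It equals zero when h = (b₀ − b₁)/(1 − b₁), so identical test and PBS counts are compatible with real destruction about as large as the difference in backgrounds.

To cancel the background, we need a reference with b = b₁ and h = 0. An inert protein such as bovine serum albumin (BSA) approximates this, giving C_BSA − R = N(1 − b₁). Dividing and rearranging yields

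Percent lysis = 100h = 100 × (C_BSA − C_test)/(C_BSA − R).

The procedure follows directly.

1. For each dose, prepare equimolar BSA in the same buffer, plus an equal-mass control if the proteins differ greatly in size.
2. Incubate test, BSA, PBS and detergent tubes side by side, counting before and after.
3. Apply the final equation and state the PBS loss separately. There is no established value for b₀ − b₁, so estimate it from these controls.
4. If BSA counts fall markedly, titrate the albumin, shorten the exposure or use fresher cells. If albumin goes into all tubes, test without it too, as it may inhibit lysis by the sample.

The derivation assumes that both proteins protect equally, which is not guaranteed. A small positive h therefore needs a dose response and confirmation against a second inert protein.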